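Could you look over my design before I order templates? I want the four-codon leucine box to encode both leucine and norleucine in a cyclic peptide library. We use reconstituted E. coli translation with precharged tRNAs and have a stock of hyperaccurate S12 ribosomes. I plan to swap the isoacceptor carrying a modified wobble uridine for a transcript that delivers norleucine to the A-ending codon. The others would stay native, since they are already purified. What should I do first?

First make every competing leucine isoacceptor as a transcript. Native tRNAs can outcompete a correctly paired transcript, probably helped by their modifications, so your native G-ending reader could put leucine at norleucine positions. Use the S12 ribosomes too, but they cannot fix this alone: they reject third-position G:A pairs (anticodon base first) yet admit C:A.

Before assigning codons, charge each transcript with a different leucine isotopologue, mix equally, and translate one reporter per codon without free leucine or its synthetase. Give each codon to the tRNA dominating its isotope-corrected signal, then recheck with norleucine.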